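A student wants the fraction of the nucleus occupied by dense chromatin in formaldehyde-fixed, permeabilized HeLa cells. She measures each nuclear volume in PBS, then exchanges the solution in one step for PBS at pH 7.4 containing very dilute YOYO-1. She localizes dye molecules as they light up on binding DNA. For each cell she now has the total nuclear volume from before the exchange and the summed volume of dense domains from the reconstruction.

Let V be the nuclear volume measured first and D the dense volume recorded afterward. If the solution exchange multiplies nuclear volume by a factor s, the domains are observed inside a nucleus of volume sV. The occupied fraction during recording is therefore f = D/(sV).

The value of s depends on how the flashes were produced. When YOYO-1 is made to blink by moving fixed nuclei abruptly to about pH 3.6, they contract within minutes, even in nearly salt-free water. A rough estimate, from limited evidence, is then s = 0.6. Such experiments are better done by letting glucose oxidase lower the pH over hours, which distorts much less.

Here the flashes come from dye binding at pH 7.4, and the exchange replaces PBS with PBS. The nuclei never meet acid, so we take s = 1 and obtain the ordinary expression, f = D/V. The student should divide her two measured volumes directly. Inserting 0.6 would inflate her answer about 1.7-fold for no reason.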